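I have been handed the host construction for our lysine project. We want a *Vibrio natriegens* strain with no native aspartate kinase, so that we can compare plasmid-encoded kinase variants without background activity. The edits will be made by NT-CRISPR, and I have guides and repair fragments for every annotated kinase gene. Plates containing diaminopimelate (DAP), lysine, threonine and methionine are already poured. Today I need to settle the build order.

Removing the final kinase also ends DAP synthesis, and I cannot count on those plates to compensate. Fed DAP does not seem to rescue this species, perhaps because it is poorly imported, although that is unmeasured. The cells therefore need a working kinase at every stage.

Before the last edit, I will introduce a curable plasmid that constitutively expresses one, with no guide target or homology arms on it. Then I will delete the remaining gene and verify by PCR and sequencing. Each variant plasmid goes in before the helper comes out.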